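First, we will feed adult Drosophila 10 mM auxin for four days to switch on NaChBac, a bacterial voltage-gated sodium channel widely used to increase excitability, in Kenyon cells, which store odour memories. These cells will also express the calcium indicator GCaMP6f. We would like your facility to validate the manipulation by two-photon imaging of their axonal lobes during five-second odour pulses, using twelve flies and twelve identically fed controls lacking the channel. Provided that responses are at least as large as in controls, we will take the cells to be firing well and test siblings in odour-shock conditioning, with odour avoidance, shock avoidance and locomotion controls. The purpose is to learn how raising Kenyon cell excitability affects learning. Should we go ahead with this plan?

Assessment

The microscope will record GCaMP6f brightness, which reflects calcium in the axonal lobes. That calcium enters when the membrane depolarises, and we normally attribute the depolarisation to action potentials. The last step is reasonable in an ordinary Kenyon cell, but here we are changing the very currents that shape those action potentials.

NaChBac activates at relatively negative voltages and inactivates over hundreds of milliseconds, whereas native sodium channels inactivate within a few milliseconds. It can therefore produce long plateaus, which keep native channels inactivated while still admitting calcium. Four days also gives the cells time to compensate by reducing their own sodium channels. A cell producing a few plateaus and hardly any normal spikes could thus be as bright as a control, or brighter. Over a five-second pulse, with an indicator that smooths fast events, we could not reliably tell these states apart.

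Other worries are less troubling. Auxin could affect physiology, but both groups eat it, so it should not by itself separate them. Twelve flies per group would reveal a gross loss of response, and adding more would not resolve what a bright response means. Sensory or motor defects could mimic poor learning, but the avoidance and locomotion controls cover those. They cannot vouch for Kenyon cell firing, however, because flies can avoid odours and shocks without these cells. We could therefore pass every check and blame a learning defect on increased excitability when spiking had actually fallen.

We should not go ahead with imaging as the sole validation. I am confident that it cannot establish healthy firing, although less sure how badly firing will be disturbed. Before conditioning, we should make whole-cell current-clamp recordings from Kenyon cells in both groups after the same four-day feeding, comparing threshold, spike counts and waveform during current steps and odour pulses. We should describe the manipulation as raising excitability only if the cells fire normal spikes more readily.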